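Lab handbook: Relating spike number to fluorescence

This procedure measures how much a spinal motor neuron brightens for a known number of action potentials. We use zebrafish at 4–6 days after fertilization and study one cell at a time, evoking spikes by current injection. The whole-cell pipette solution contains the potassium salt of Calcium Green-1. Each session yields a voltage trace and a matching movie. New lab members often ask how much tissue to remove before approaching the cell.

Remove enough muscle to give the pipette a clean path. Dissection stops at the skin when motor neurons are loaded by soaking muscle in AM dye, since entry probably depends on their peripheral axons. Here the pipette delivers a membrane-impermeant indicator straight into one soma, so the normal patching dissection applies.

1. Anesthetize in 0.02% tricaine, pin and skin the larva, and paralyze it with 0.1 mM α-bungarotoxin. Movement would break the seal.
2. Aspirate the muscle over one or two segments, because loose fibers foul the tip.
3. Rinse out the tricaine, which suppresses spikes.
4. Approach with light positive pressure to limit dye spill, then seal and break in.
5. Wait until resting fluorescence levels off, since continued filling distorts the baseline. Look for an axon leaving the cord to confirm identity.
6. Evoke known numbers of spikes, allowing full recovery between trains so that responses do not sum.
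7. Subtract background and plot peak (F − F0)/F0 against spike count. Average about ten resting frames for F0 to reduce noise.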